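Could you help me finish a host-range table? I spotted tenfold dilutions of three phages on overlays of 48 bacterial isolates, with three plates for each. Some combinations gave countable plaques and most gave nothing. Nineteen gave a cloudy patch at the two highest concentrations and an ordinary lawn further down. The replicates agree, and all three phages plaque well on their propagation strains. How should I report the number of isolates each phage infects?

Leave those nineteen combinations undetermined until you have tested them in broth. A cloudy patch can come from lysis from without, abortive infection, depolymerases or bacteriocins. It can also come from a phage that reproduces but spreads too poorly to make a plaque. Either would repeat across plates, so scoring them all negative can lose real hosts.

1. For each combination, infect an exponential culture at about 0.1 phage per cell and measure the starting titre.
2. Include phage in cell-free medium, phage with its propagation strain, and the isolate alone.
3. Shake for 24 hours at the isolate's growth temperature.
4. Remove the cells and titrate on the propagation strain.
5. Calculate log10(final titre / starting titre) in at least two independent experiments, each in duplicate.

Accept a reproducible rise exceeding titration error and any cell-free change, and repeat borderline results. Add those isolates to the plaque-positive hosts, naming the assay. Expect only a minority to qualify, and report the others as "no amplification detected under these conditions".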